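In southeastern US creek swabs pre-enriched with novobiocin at 42°C, the selective Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, incubated at 37°C, both miss some *Salmonella* that grows when the pre-enrichment is streaked directly onto XLT-4 agar. Scoring samples negative after two negative broths can therefore lose about a fifth of positives or more. Broth recovery also varies seasonally, so culture failure can resemble seasonal absence.

Water-stressed cells may not tolerate the broths, or competitors may overgrow *Salmonella* at 37°C, which is cooler than standard for RV.

Under these conditions, add a direct plate, working at biosafety level 2:

1. Pre-enrich each swab in 100 mL buffered peptone water with 40 mg/L novobiocin, shaking at 42°C for 20–24 hours.
2. Transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV, and incubate at 37°C for 20–24 hours. Keep the pre-enrichment, or streak it now. The best storage isn't established, but try refrigeration first.
3. Streak each broth onto XLT-4 and incubate at 37°C for 24–48 hours.
4. If both are negative, plate the stored pre-enrichment the same way.
5. Purify suspect colonies and confirm them by agglutination with *Salmonella* antiserum, checking doubtful ones by PCR or mass spectrometry. Count any confirmed isolate as a positive, and record its route.

How much this still misses is unknown, and direct plating isn't established as a replacement for the broths. Pre-enrichments from rescued samples often fail CRISPR-SeroSeq, a sequencing-based serotyping method, but still count as positive.

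Modified semisolid RV also recovers some broth misses. Inoculate it with 0.1 mL pre-enrichment, incubate at 37°C for 20–24 hours, and streak suspect growth onto XLT-4. Keep your routes constant when comparing seasons.

Broths alone suffice when they already give a confirmed isolate and you need only presence, or when you report "not detected" by a prescribed compliance method.

Whether the loss extends to other waters, sediment, or plain pre-enrichment at 37°C followed by RV near 42°C isn't established. In those cases, check by directly plating about 30–60 broth-negative pre-enrichments, including some from low-recovery months. Include a blank and a *Salmonella*-spiked pre-enrichment, stored like the samples. Confirm colonies as above, and repeat the check if either control fails.

If no sample confirms, direct plating would probably rescue fewer than about 5–10% of your negatives. Where positives are rare, that could still matter, so test more. Otherwise, keep your usual workflow and recheck if recovery drops. If any sample confirms, check your broth temperatures and media lots, and keep the direct plate.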